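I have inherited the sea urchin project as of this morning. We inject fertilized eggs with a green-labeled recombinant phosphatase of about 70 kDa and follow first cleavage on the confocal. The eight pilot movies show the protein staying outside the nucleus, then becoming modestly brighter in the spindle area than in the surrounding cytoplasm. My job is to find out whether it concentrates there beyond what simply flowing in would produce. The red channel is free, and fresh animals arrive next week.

Most people would coinject a 70 kDa red dextran and divide by it, and that was my first thought. But this assumes dextran only fills available space. In C. elegans embryos it accumulates in the spindle region after nuclear envelope breakdown, with much the same timing across sizes, whereas polyethylene glycol (PEG) does not. If urchins behave similarly, a reference enriched 1.4-fold would cancel a real 1.4-fold signal.

The worm evidence is slim and has no known mechanism, and urchin mitosis is fully open. I therefore need to test tracer chemistry here before trusting any ratio.

1. I will start with nonreactive rhodamine-PEG of 20–40 kDa, an estimate that allows for PEG being bulkier than folded protein. It has to stay outside intact nuclei.
2. I will inject it alone and let it spread evenly. The three-hour wait used after worm gonad injection does not apply to direct egg injection. Other eggs will get dextran or free GFP.
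3. I will follow spindle-to-cytoplasm ratios. PEG passes if it starts low and settles near one, close to GFP's final level. A clear overshoot means changing the dye or polymer.
4. I will coinject the accepted tracer with the phosphatase, align recordings on tracer entry, and measure the spindle mean without the centrosomes.
5. For each color, N will be that mean divided by the whole-egg mean from an early, uniform frame. Without such a frame, I will use concurrent cytoplasm for both.
6. After plotting both curves and finding the tracer plateau, I will calculate E = N_phosphatase/N_tracer. This division is reasonable but unvalidated, so I will report N beside it and revisit the tracer if the correction is large.

If E stays above one, I can claim enrichment beyond passive entry. The dextran eggs will give me a separate view of nonspecific accumulation, and any claim of specific binding will need another experiment.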